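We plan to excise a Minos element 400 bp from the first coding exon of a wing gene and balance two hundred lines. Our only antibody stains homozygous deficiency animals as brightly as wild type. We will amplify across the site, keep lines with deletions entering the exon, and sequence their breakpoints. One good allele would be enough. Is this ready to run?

Yes. You are selecting on one physical hallmark, and that sort of rule passes over true cases that lack it. With Minos, a line can have a normal band and intact exons yet no detectable protein, possibly because of a small intronic lesion. That is why people with a good antibody stain every line first.

Those lines are only needlessly lost if you have a trustworthy way to recognise them. Your antibody gives full signal when the gene is absent, so it cannot tell a null from wild type. In that circumstance PCR is the right starting point, and missing an odd allele is an acceptable cost when you need just one.

Go ahead with the screen, using wild-type DNA as your size reference. Sequence the shortened products, and keep a deletion that removes essential coding sequence.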